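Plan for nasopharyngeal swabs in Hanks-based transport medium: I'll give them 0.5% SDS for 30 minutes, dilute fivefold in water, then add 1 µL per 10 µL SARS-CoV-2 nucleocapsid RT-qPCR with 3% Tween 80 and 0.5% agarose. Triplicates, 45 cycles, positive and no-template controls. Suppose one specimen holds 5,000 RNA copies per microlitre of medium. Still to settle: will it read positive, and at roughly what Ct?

Your fivefold dilution leaves about 1,000 copies per microlitre, so each reaction receives roughly 1,000 copies multiplied by its 1 µL input, assuming the SDS addition changes the volume little.

Standard RT-qPCR relies on purified RNA, free of inhibitors and nucleases, whereas your sample contains salts, mucus and protein. However, the medium is diluted 50-fold overall, contributing only about 3 mM sodium and 0.03 mM calcium, too little to matter. SDS falls to 0.01%, which the 300-fold mass excess of Tween should sequester, and 0.5% agarose is generally tolerated. Mucus might cost a cycle or two, but losing detection would take several hundredfold suppression.

Nasal RNases are the other consideration. The 0.5% SDS should largely suppress them during lysis, although some activity may return after dilution and contact with Tween. Run the diluted samples promptly, preferably with RNase inhibitor in the master mix. With that handling, near-total loss is unlikely.

I expect your specimen to read positive in all three wells. If one copy crosses threshold around cycle 38 to 40, 1,000 copies should cross about ten cycles earlier, giving a rough Ct of 28 to 30, or up to about 32 with modest matrix losses. The no-template wells should stay flat.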